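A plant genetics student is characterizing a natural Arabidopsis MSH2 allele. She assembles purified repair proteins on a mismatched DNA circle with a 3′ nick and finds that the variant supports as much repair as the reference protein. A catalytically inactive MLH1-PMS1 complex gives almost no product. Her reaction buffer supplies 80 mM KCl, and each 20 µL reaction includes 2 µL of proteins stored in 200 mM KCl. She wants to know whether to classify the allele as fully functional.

A quick verdict of "fully functional" could misclassify a protein that is poor at activating the endonuclease.

**Question 1. Why are her results insufficient?**

She has tested only one salt concentration. Total salt is Σ(concentration × volume added)/reaction volume, so hers is 80 + (200 × 2)/20 = 100 mM. That ordinary level can entirely conceal a defect that emerges at 140 mM, possibly by stabilizing weakened interactions, although this explanation is unproven. Her inactive control cannot exclude concealment, since repair under forgiving conditions still uses the endonuclease.

**Question 2. What experiment should she do?**

Above all, she should compare both proteins at 100 and 140 mM KCl, equalizing totals across tubes at every stage. If the reference falters at 140 mM, she should find the highest intermediate level that it fully tolerates.

Borrowing yeast conditions, she can begin with 5 nM DNA and 0.2 nM exonuclease 1, adjusting until little repair survives omission of MLH1-PMS1. She should give DNA, MSH2-MSH6, MLH1-PMS1, PCNA and RFC ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before supplying the other proteins. This stage fails without divalent metal.

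She also needs to measure incision at identical salt totals, leaving out exonuclease, RPA and polymerase and probing the nicked strand from a denaturing gel. A thirty-minute incision assay can reveal weakness that two-hour repair understates.

**Question 3. How should she interpret the outcome?**

For each assay and concentration, she should state (variant − background)/(reference − background), using three or more experiments. A value that shrinks as KCl increases marks a salt-sensitive defect. If the readouts disagree, she should check whether more salt spoils the successful one and less salt rescues the other.

The basis for choosing 140 mM is narrow, so she must establish the range for plant proteins herself. Calling the allele functional also requires genetics, because defects such as failed sliding-clamp formation can escape detection even at higher salt.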